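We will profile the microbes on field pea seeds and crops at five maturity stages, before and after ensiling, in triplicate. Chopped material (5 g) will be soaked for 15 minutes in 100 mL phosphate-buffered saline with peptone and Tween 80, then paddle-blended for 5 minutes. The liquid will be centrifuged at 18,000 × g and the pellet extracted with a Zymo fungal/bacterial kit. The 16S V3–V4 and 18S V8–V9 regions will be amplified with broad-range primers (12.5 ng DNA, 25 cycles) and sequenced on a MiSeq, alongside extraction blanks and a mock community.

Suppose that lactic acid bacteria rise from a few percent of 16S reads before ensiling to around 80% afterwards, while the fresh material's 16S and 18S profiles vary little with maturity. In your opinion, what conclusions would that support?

Chopping and paddle-blending dislodge microbes, but also rupture pea cells. Centrifugation at 18,000 × g collects plastids, mitochondria, nuclei and tissue fragments along with the microbes, and the kit extracts DNA from all of them. Broad V3–V4 primers generally amplify plastid and mitochondrial genes, while 18S primers amplify pea's abundant nuclear ribosomal repeats. Neither blanks nor a mock community would reveal this.

The effect is likely to be large. A single leaf cell contains roughly thousands of plastid genomes, so host sequences could plausibly exceed 90% of fresh-material reads. Profiles would then look stable across maturity because each mostly represents pea.

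Ensiling also degrades plant DNA while bacteria multiply, so the bias does not cancel between time points. For illustration, if 95% of fresh reads were host, lactic acid bacteria at 3% of all reads would already constitute 60% of bacterial reads.

Unless host reads have already been removed, these results support dominance of lactic acid bacteria among silage 16S sequences, but establish neither their initial rarity nor microbial stability across maturity. Real enrichment is likely, although its size is confounded by the loss of pea DNA. Plastid, mitochondrial and plant 18S reads should be removed and the remaining depth checked per sample. If thousands remain, the comparisons can be redone. If few remain, as is especially likely for 18S, the DNA needs reamplifying with host-blocking clamps or plant-discriminating primers. Plate counts or group-specific qPCR would establish actual growth.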